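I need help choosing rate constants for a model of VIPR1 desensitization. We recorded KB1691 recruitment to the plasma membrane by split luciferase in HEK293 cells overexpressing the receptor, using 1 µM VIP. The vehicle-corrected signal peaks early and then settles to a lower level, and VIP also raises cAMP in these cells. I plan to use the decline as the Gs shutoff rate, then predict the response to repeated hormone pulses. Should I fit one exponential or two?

That early peak sits just where a Gq/11 contribution would appear. VIPR1 activates Gq/11 at the surface, adding a rapid, transient component to the KB1691 signal. Your fit could label its disappearance as Gs desensitization and carry the error into every simulated pulse. The cAMP rise does not show that the sensor reports Gs alone.

1. Prepare matched cells with either 1 µM YM-254890, which inhibits Gq/11, or 0.1% DMSO. Hold them at 37°C for 30 minutes, and retain the treatment through the final measurement.
2. Sample every 30 seconds, for 5 minutes before and 30 minutes after adding VIP or vehicle to each group.
3. Express each well relative to its average baseline, then take mean VIP minus mean vehicle within each group.
4. **Fit the YM-254890 curve, which is the Gs component.** Add a second exponential only if that curve requires it.
5. Overlay the DMSO curve to see how much of the peak depended on Gq/11. Treat the difference as approximate, since crosstalk is possible, and verify the blockade with a p63RhoGEF recruitment sensor.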